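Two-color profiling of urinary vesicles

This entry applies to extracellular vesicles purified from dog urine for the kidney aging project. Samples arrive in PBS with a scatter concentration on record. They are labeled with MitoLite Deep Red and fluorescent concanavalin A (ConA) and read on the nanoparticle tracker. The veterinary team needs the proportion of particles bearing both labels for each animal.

Always let MitoLite incubate before ConA is added. Simultaneous addition looks harmless because the targets differ, but it can leave the MitoLite channel almost empty.

1. Titrate each reagent by itself. The working level must avoid saturation and yield no particles without sample, so that counts reflect labeled material.
2. Pipette 1 µL of MitoLite into 10 µL of sample at about 1 × 10¹⁰ particles/mL. Hold at room temperature, protected from light, for one hour. This allows labeling without ConA present, although the ideal duration is unsettled.
3. Add 1 µL of ConA with no intervening wash. Continue to about two hours from the start, giving it time to bind.
4. Top up to 1 mL with PBS for tracking, and acquire scatter and both colors.
5. Before any series, run one preparation unstained, with each dye alone, with both at once and with both in order. Match volumes, concentrations and each dye's contact time as far as possible. The procedure rests on few vesicle sources, so it needs verifying on ours.
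6. Calculate for each channel: positive fraction = fluorescent concentration / scatter concentration, and retention = dual-stain positive fraction / single-stain positive fraction. This is the essential check, because suppressed staining otherwise looks like a negative sample.
7. If retention falls below 1 by more than replicate variation, prolong step 2 or lower the ConA dose. Ordered addition can still cost up to roughly a third of MitoLite events.
8. Check scatter size and number against the unstained tube, because aggregation alters both.
9. Expose one labeled aliquot to 0.5% NP-40 for 30 minutes before dilution. Membrane-dependent colocalization should disappear. ConA may remain, as glycan binding establishes neither a vesicle nor an endoplasmic reticulum origin.
10. State double positives over MitoLite positives and over ConA positives, because the denominators may be severalfold apart.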